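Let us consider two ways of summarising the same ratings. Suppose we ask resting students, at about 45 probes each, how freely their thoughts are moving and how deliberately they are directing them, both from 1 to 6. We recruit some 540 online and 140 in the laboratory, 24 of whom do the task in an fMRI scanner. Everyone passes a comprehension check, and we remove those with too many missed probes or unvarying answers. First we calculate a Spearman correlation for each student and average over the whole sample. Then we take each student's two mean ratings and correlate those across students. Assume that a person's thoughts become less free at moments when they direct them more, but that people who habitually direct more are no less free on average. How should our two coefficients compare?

Your first coefficient compares moments within a student, so it ignores that student's usual level. The second compares those usual levels across students. Nothing requires them to agree, so imagine that they came out misleadingly despite the comprehension check and exclusions, and consider what could have slipped through.

Those checks would not detect an effect of setting. Scanner noise or distractions at home could shift both ratings, creating a correlation between personal means when the groups are pooled. A constant shift leaves each student's own correlation untouched, however. The scanner group is only about 3.5% of the sample, so even a within-person correlation differing by 0.3 there would move the average by about 0.01. The online and laboratory split matters more, but a difference of half a standard deviation on both scales would contribute only about 0.04 to the between-person correlation. It would take very large setting effects to change the picture, and centring the means within setting would reveal them.

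The checks would also miss the way momentary fluctuations carry into each student's means. Someone sampled during unusually directed moments will also look a little less free. Averaging 45 probes reduces that covariance about 45-fold, or somewhat less if successive probes resemble each other. With ordinary stable differences between people, this should leave a negative contribution of only a few hundredths. It would matter only if students barely differed in their habitual levels.

You should therefore expect the average within-student correlation to be clearly negative and the correlation of students' means to be near zero, with a rough 95% sampling margin of ±0.08 for about 680 people. Your assumptions do not fix the size of the first. Report both, since directing thought can accompany less freedom in the moment without habitual directors being any less free overall.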